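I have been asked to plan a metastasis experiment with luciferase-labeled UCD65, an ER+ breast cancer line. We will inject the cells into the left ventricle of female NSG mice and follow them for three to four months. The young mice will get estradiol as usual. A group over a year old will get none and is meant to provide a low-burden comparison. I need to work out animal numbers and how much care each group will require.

I cannot count on that older group having little disease. Estradiol drives UCD65 metastasis in young mice, but this FGFR1-amplified line grows in aged NSG mice without supplementation. I should expect extracranial growth in essentially all of them and brain lesions in about four fifths, with slower brain progression than in the young supplemented group. Removing their ovaries would not give me a negative control, since progression is similar without them.

The comparison also changes age and estrogen status together. To separate them, I will use ovariectomized mice under 12 weeks, with and without estradiol, and unsupplemented mice over 52 weeks, with and without ovaries.

For numbers, I divide the affected survivors I need by the product of survival and incidence. Age-related deaths will take about a third of the older mice, so ten with brain lesions requires 10/(0.65 × 0.8), or about 20 injected per aged group.

Every group will get separate head and body imaging. I will set humane endpoints for systemic burden, 15% weight loss, neurological deficits, and difficulty eating or drinking.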